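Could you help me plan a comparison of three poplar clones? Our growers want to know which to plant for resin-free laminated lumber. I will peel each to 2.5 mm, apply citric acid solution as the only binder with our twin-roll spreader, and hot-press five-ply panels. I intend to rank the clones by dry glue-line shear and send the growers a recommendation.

Running every sheet between two wet rolls is customary, but it could leave you ranking failed joints. Equally treated poplar faces delaminate severely, whereas a treated face bonds well to an untreated one. The evidence for that failure is brief, and either placement or total acid might explain it, so thinner coats on both sides are no assured fix. Check delamination and dry shear in trial panels of each clone first. For the ranking, spray about 134 g/m² of 50% solution on just one face of each joint.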